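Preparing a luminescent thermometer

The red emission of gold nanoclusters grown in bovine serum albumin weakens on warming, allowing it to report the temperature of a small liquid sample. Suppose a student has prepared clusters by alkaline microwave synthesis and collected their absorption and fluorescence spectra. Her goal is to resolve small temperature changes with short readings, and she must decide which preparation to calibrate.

When photons limit precision, quantum yield should be optimized before calibration. Begin with albumin of at least 98% purity that retains its fatty acids. Although defatted protein seems cleaner, it produces slightly weaker emitters. The best yield comes from deliberately reloading pure, defatted albumin with palmitic acid, using a mass equal to 6 × protein mass × 256/66,400. Added before or just after synthesis, this raises the yield by about one quarter. The mechanism remains unproven, and the temperature response must be calibrated on the final formulation.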